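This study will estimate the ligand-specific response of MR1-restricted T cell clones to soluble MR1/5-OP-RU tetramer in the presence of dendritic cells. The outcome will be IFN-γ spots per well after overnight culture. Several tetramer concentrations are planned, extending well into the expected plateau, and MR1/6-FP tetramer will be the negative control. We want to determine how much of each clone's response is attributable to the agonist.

The control will not be presumed blank. MR1/6-FP tetramer is inert when immobilized but stimulates IFN-γ at high doses with dendritic cells. Since only qualitative, single-clone evidence supports this, each clone will be checked with our dendritic cells. Both tetramers will be run at every planned concentration and compared with reagent-free cocultures. Wherever 6-FP exceeds that background, the response will not be credited wholly to 5-OP-RU, and lower doses will be tried as a tentative remedy. The primary analysis will use only matched doses with an agonist response and a control at background.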